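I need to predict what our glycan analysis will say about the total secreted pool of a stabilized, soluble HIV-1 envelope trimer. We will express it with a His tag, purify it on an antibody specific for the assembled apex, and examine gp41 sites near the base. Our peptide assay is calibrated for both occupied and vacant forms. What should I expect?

Unequal detection of the two forms is the obvious objection, and calibration covers it. Further upstream, though, I'm letting a recovered portion represent the total. When ease of recovery varies with the thing measured, even a perfect assay misleads. Ethanol extraction of stained biofilms can miss an increase because treated films keep more of their dye.

Trimers that my antibody misses would go unseen like that dye. I expect most sites to be about right, but a few may look too full, perhaps because glycan loss accompanies poor folding.

Conformation-dependent capture can put occupancy 20 percentage points or more too high, even far from the epitope. The evidence is too thin for me simply to subtract that. I'll split two independent harvests, adding a nickel and size-exclusion route, and compare individual sites. The tag-purified trimer will provide my estimate for the secreted pool.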